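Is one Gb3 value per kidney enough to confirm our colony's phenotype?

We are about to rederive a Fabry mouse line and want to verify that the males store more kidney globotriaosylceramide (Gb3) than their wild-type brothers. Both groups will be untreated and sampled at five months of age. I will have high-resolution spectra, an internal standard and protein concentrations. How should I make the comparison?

Most people would add up the Gb3 species and compare genotypes, and here that is correct.

The total needs more care when you are judging enzyme therapy. In male Fabry mouse kidney, eight weeks of α-galactosidase A at 0.3 to 1 mg/kg reduces non-hydroxylated Gb3 while the hydroxylated forms persist, so different treatments can leave similar totals. Your animals are untreated, and you are asking only how much Gb3 is present. Every species counts toward that answer, whether or not infused enzyme would lower it.

Identify the Gb3 ions by accurate mass, including the hydroxylated ones, and use the same list for both genotypes. Quantify them against your internal standard, divide by protein, and sum them for each mouse. Plot the individual values and report the ratio of the Fabry mean to the wild-type mean with a confidence interval. Healthy kidney contains Gb3, so expect a real signal in the brothers as well. Use total kidney Gb3 to confirm the phenotype.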